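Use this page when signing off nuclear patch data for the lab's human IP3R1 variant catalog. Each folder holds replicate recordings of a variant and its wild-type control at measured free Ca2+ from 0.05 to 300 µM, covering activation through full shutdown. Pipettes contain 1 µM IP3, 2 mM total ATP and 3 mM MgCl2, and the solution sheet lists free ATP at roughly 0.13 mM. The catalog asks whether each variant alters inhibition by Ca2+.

1. Read the free ATP value, because saturation, as with 5 mM ATP lacking Mg2+, can disguise an inhibition defect. Here magnesium binds most of the nucleotide, leaving free ATP near its EC50 of about 150 µM. No replacement recordings are needed.
2. Fit the falling limbs as usual and compare midpoints and plateaus, since these solutions already permit a fair comparison.
3. Enter the outcome with its uncertainty. If the curves agree, write "no detectable change under these conditions," because ATP saturation cannot explain the agreement.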